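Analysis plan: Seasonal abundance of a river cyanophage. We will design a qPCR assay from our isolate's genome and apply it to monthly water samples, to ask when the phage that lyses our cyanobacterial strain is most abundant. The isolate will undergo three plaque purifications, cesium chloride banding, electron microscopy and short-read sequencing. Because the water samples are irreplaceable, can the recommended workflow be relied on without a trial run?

We will count genomes before choosing a qPCR target. Our purification steps can leave two dissimilar genomes behind one particle form, so the best contig could track a phage that is not responsible for lysis. This is known from one cyanophage stock, and its frequency is not established.

DNA will come from nuclease-treated, purified particles of the stock used in lysis assays. We will assemble all clean reads de novo and count complete genomes, each with terminase and structural genes. Mapping back will screen for unexplained viral reads and consistently mixed bases. These steps need no trial run and hold within the detection limit.

If several genomes appear, we will test single-plaque lysates and uninfected host with primers specific to each. All new primers need ordinary validation before use on field samples. Regrowing and resequencing a plaque with one marker is worth trying, but separation cannot be relied on.

If one genome cleanly explains the viral reads, we will track it. If several stay together, we will track each and attribute lysis to the stock.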